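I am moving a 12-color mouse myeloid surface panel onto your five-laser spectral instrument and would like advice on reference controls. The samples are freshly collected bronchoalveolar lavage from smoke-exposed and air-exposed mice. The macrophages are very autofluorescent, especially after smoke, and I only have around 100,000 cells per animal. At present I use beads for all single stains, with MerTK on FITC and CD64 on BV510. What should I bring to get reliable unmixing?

Bring unstained lavage cells from both smoke-exposed and air-exposed mice, because smoke changes the brightness and can change the spectrum of the autofluorescence. Pool about 10% of each sample within each group, or use a spare mouse per group, aiming for 30,000 to 50,000 cells per pool. Process them exactly like the samples, including any fixation, and extract separate macrophage autofluorescence signatures.

I would also move MerTK and CD64, since FITC and BV510 sit where macrophage autofluorescence is strongest, and extraction cannot remove the noise it adds. Try MerTK on APC and CD64 on PE-Cy7, or other bright red emitters your panel allows. Leave the vacated channels empty or use them for strong markers on other cells, such as Ly6G.

Keep beads for most single stains, using the same antibody lots, especially for tandems, and bring unstained beads too. Each control should be at least as bright as your sample. Where beads unmix poorly, substitute splenocytes or bone marrow expressing the marker. For viability, use heat-killed splenocytes with a matching unstained aliquot.

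Before the main experiment, pilot pooled smoke lavage with the full stain and fluorescence-minus-one controls for MerTK and CD64, all with Fc block. Unmix with and without extraction, and check that macrophages in those controls center near zero in the omitted channel. If MerTK remains marginal, CD11c and Siglec-F will identify resident alveolar macrophages, although smoke can lower Siglec-F.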